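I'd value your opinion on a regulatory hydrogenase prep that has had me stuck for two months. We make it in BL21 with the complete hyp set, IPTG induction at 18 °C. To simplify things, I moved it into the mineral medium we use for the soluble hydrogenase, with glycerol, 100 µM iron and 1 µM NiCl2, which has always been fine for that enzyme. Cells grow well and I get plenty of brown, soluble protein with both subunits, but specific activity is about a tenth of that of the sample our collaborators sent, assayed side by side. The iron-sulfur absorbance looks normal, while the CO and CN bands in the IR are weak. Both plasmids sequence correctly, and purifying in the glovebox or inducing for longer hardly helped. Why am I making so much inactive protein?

I think your cells are short of nickel, because a dose that suits the soluble hydrogenase need not suit the regulatory one. BL21 carries a defective fnr gene and expresses the Nik importer poorly. The Cupriavidus necator soluble enzyme can manage on 1 µM in M9 autoinduction, but the IPTG-induced regulatory enzyme can keep gaining activity up to about 100 µM. The reason is unknown and the best dose varies between labs, so check it in your strain. Normal iron-sulfur absorbance with weak CO and CN bands fits protein that has its clusters but mostly lacks the active site. The regulatory enzyme also needs no C-terminal cleavage and can assemble without its cofactor, so getting both subunits is little reassurance.

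I would run small cultures with 1, 5, 30, 100 and 300 µM NiCl2, added at induction with iron unchanged, and expect around 100 µM to work. Watch growth, since nickel is more toxic in mineral medium. Compare activity per amount of hydrogenase, take the lowest dose that gives full activity, then confirm it by IR. Keep your soluble hydrogenase cultures at 1 µM, as more can lower their activity. Adding nickel to the purified protein is unlikely to rescue it. If toxicity sets in before activity plateaus, co-express a permease such as C. necator HoxN and titrate again, since you may still need a high dose.

The next suspect is CO supply. Check whether your complete set includes hypX, which provides the CO ligand during aerobic growth and is often omitted from hypABCDEF constructs. If it is missing, add it, or try lower aeration after induction as a quick test. The third possibility is that expression outruns maturation. Correct sequences don't prove that the Hyp proteins are made, so check that they are present and soluble, cut IPTG to about 50 µM and, if the promoters allow it, induce the hyp genes first.

Meanwhile, send your prep and the collaborators' sample for ICP-MS. Roughly 0.1 nickel per large subunit in yours, against nearly one in theirs, would confirm empty sites, while the titration tells you whether nickel supply is the cause. If none of this helps, return to your previous medium with 100 µM nickel, or use the collaborators' strain and protocol. Their nickel concentration is the first thing I would ask for.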